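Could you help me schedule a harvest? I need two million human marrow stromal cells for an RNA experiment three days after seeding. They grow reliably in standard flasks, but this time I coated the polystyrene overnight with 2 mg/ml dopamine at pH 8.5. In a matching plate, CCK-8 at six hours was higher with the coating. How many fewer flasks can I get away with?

Measure the 72-hour yield before cutting any flasks, because you may need more. Polydopamine improves early attachment, but contact with it slows division, so the signal typically drops below the uncoated control over 24–72 hours. That means fewer cells, each normally active. Your six-hour lead mostly reflects attachment.

Laboratories disagree about this effect, so pilot both surfaces at your intended density and count cells by DNA content on day three. Divide two million by the coated yield per square centimeter, then round that area up to whole flasks.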